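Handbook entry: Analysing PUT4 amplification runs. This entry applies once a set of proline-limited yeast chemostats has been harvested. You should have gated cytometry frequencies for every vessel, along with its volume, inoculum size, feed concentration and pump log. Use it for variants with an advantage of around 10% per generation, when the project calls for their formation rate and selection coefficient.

A sweep's steepness mainly reflects selection, whereas the formation rate is read largely from its timing. A model with faulty timing can therefore fit well and still return the wrong rate.

1. Simulate the actual vessel from inoculation, with proline-dependent growth, competing beneficial mutants and Poisson divisions, washouts and mutations. This is the essential step, because Wright–Fisher inflates the rate roughly three to five times at this selection strength, even with matched effective population size.
2. Align generation zero with the run log, since an offset would distort the rate.
3. Train neural posterior estimators on independent sets of 10,000–100,000 simulations, so that unstable answers show up.
4. Fit vessels individually to preserve differences between them. Drop late reversals if they spoil the early fit.
5. Before quoting any Wright–Fisher rate, fit that model to chemostat simulations with known inputs and divide by the overestimation factor you find. The usual factor is only lightly tested and may vary between setups.
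6. Describe the rate as model-dependent, because competition assays check only the selection coefficient.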